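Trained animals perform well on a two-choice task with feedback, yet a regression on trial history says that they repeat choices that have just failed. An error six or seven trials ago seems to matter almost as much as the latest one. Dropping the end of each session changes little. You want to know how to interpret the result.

Suspect episodes of disengaged, one-sided responding, which can mask post-error switching and survive trimming. Plot repetition against the number of consecutive errors. A rise supports this diagnosis.

Fit a hidden Markov model whose states each predict choice from stimulus and bias, choosing among one to four states on held-out sessions. Rerun the regression, with lags unchanged, on trials confidently assigned to stimulus-driven states (posterior above 0.8). Make that your main estimate. A sign flip is not guaranteed, so trust one only if it exceeds what the same procedure yields from simulated state changes without history effects.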